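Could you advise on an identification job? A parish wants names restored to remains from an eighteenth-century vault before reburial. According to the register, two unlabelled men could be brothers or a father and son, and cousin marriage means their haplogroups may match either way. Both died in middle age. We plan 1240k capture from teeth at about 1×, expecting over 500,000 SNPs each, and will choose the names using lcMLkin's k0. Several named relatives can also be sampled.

Map the two men's shared segments before choosing any names. Impute each person separately in GLIMPSE, run ancIBD across the whole vault, and plot the count of segments longer than 12 cM against their sum. About one segment per autosome, covering almost everything, points to father and son. More segments covering about three quarters point to brothers.

In degraded human DNA at your depth, lcMLkin sometimes puts a parent and child among siblings, perhaps because miscalled genotypes look like unshared DNA. Neither your SNP count nor correct results for the named relatives would exclude this.

If the pair remains questionable, use BREADR to plot mismatches in 1 Mb windows. Compare with documented pairs of both types at similar coverage, smoothing if needed. Brothers swing between levels, while father and son stay near one.

Where both checks contradict k0, treat their answer as your leading candidate and see whether it fits the ages, haplogroups and sharing with the named relatives. Engrave the names if it all fits. Otherwise, rebury the men as first-degree kin with the candidate names recorded.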